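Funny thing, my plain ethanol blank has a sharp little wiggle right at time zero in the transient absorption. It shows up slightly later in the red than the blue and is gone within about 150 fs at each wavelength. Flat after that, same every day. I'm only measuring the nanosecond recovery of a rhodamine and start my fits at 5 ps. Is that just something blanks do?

Yes, that's the normal coherent artifact. While pump and probe overlap in the solvent and cell windows, you get cross-phase modulation, sometimes with two-photon absorption or stimulated Raman contributions. It appears later in the red because the white-light probe is chirped, so each colour meets the pump at a different stage position.

It won't affect a nanosecond recovery fitted from 5 ps, so carry on without subtracting it or correcting the chirp. Keep a blank scan, though, as it gives you time zero at each wavelength and a rough instrument response if you ever want the early dynamics.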